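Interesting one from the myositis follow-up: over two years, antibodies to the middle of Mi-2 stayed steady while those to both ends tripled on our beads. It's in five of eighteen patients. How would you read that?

My first reading is intramolecular epitope spreading, with an established central response broadening towards both ends. If the ends were already positive at baseline, it is better described as expansion of existing responses. The main catch is that the middle may only look steady because its beads are saturated, in which case the whole response could have risen.

I'd rerun both visits from those five, plus a few stable patients, on one plate with one bead lot. Use your usual dilution and three further fourfold steps, and compare titres, since tripled fluorescence needn't mean tripled antibody.

- If the middle curves overlap while the end curves shift, the change in specificity is real.
- If the middle also rises once diluted, you have an overall increase in anti-Mi-2.
- If the difference disappears, suspect the original bead couplings or runs, particularly if those five shared a plate.
- If blank or unrelated tagged beads rise too, suspect background or tag reactivity. Check for IVIG between visits, which can add reactivities.

If it holds, preabsorb the sera with each end fragment separately, using an unrelated protein with the same tag as a control. Each end blocking only itself supports two distinct antibody populations, whereas cross-blocking suggests a shared epitope. Immunoprecipitating the fragments would give independent confirmation. Overlapping peptides could then reveal newly recognised sites, though they will miss most conformational epitopes. Any intervening bleeds are especially useful, because they show whether one end rose before the other.

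Clinically, I'd compare the five with the other thirteen for CK, strength, rash, treatment tapering and disease duration at first bleed. They may simply have been sampled earlier, while the others had already broadened, so look at baseline end reactivity in all eighteen. Anti-Mi-2 levels can track disease activity, but five patients will only support an exploratory association. For now, I'd plot individual trajectories and report increased terminal reactivity in a subset, consistent with spreading.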